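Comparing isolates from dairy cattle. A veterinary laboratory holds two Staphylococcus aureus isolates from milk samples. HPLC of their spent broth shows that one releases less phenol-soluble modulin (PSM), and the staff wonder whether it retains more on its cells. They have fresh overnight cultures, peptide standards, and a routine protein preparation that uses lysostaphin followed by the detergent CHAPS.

The most consequential choice is to leave the bacteria whole. Although digestion releases more protein, the cleared CHAPS lysate yields less PSM than a CHAPS wash of intact cells. These amphipathic peptides may adhere to freed proteins or lipids and sediment with them. A lysate therefore cannot stand for the total, and subtracting a wash from it does not give the intracellular amount. The mechanism is unproven, and the size of the loss must be checked for each isolate by extracting intact and digested halves of a pellet.

To measure the surface pool, pellet 5 ml of each culture. Keep the broth for separate analysis, since only about a tenth to a fifth of recovered PSM is normally on the surface. Vortex the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, which extracts well and does little harm to the column. Centrifuge at about 20,000g for 5 minutes.

Dry the supernatant, extract the residue with 1 ml of 40% acetonitrile, and centrifuge again. Dry 800 µl of this extract, dissolve it in 300 µl of water, clarify, and inject 100 µl.

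Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid and detection at 215 nm. Hold acetonitrile at 50% for about 32 minutes to resolve PSMα1 from δ-toxin, then raise it to 90% over 18 minutes.

Convert each peak to mass with its N-formylated standard. Divide by the culture volume represented in the injection, which is 5 ml × 0.8 × 1/3, or 1.33 ml.

Finally, examine equal cell equivalents by SDS-PAGE. The wash should have fewer bands than a deliberately lysed control. Compare the isolates on both medium and extractable surface PSM, remembering that neither reveals what lies inside the cells.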